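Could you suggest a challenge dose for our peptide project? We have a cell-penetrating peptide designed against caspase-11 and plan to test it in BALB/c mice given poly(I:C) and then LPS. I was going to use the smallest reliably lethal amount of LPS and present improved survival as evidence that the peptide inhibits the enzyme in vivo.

That result could credit caspase-11 inhibition for what is really TLR4 blockade. Primed mice still require TLR4 to die below roughly 25 mg/kg LPS. This threshold is established in one C57BL/6 colony, so calibrate yours with BALB/c-background knockouts. Begin at 25 mg/kg intraperitoneally in PBS, increasing until primed wild-type and *Tlr4*−/− animals both reliably reach humane endpoints, and confirm that *Casp11*−/− animals outperform wild type. Budget for only about a quarter of the *Casp11*−/− mice surviving. Test the peptide at that dose, with enough animals to detect partial rescue.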